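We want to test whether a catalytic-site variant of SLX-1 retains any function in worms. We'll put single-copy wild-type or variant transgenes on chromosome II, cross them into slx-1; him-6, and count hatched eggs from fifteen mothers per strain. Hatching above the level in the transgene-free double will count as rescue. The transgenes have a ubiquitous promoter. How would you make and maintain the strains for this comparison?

Everything rests on a baseline from animals whose parents will need special maintenance. The way a line was kept can affect descendants that have shed the maintenance chromosome itself. If the baseline and test animals have different histories, that effect can be credited to the treatment.

Imagine keeping the transgene-free double as him-6/nT1, while the transgenic lines are kept some other way. Your baseline would be zero, and 15% hatching with the variant would look like partial rescue. Yet slx-1; him-6 with no transgene gives about 15–20% when it comes from an hT2 stock. You could assign activity to a dead enzyme. This dependence on the parental balancer has no known explanation, and background differences haven't been entirely ruled out, but the hT2 value is better supported because the doubles can be propagated and a second allele agrees.

Make all three strains as slx-1/hT2; him-6, with GFP-marked hT2, including any that seem healthy enough to do without it. Outcross the mutations at least four times and freeze early. For each assay, take non-green L4 daughters of green mothers, and judge rescue against the transgene-free strain counted alongside them. Should that control give no hatching, rederive it through a different route before accepting zero as its true baseline.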